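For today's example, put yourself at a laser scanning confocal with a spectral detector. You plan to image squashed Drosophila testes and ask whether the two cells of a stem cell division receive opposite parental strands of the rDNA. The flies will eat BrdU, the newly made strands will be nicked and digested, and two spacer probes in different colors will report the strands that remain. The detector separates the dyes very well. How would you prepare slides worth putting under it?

Your biggest decision is the fixative. Most of you would reach for 45% acetic acid with 2.2% formaldehyde. Fly testes fixed that way give signal in this assay, CO-FISH, even when they contain no BrdU. We know that from working at the bench, rather than from a measured comparison. A spot therefore does not establish that the new strand was removed. Your detector identifies the dye, but it cannot tell you why the probe bound.

So after 16–18 hours of BrdU feeding, swell the testes in 0.5% sodium citrate for 5–10 minutes and move them into a fixative with less acid and more formaldehyde, which gives sister-specific signals you can score. Squash, and continue through Hoechst staining, UV exposure, exonuclease III digestion and hybridization, heating the probes but never denaturing the slide. Carry testes from flies given no BrdU through the same steps, and expect them to be dark at the same detector settings.

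For this confocal session, fix both sets in 13% acetic acid/4% formaldehyde for 4–5 minutes.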